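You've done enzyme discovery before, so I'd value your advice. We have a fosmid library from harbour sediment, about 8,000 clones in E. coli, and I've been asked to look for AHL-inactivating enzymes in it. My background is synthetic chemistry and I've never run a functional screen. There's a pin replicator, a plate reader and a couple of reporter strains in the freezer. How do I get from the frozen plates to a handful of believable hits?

I would incubate each clone with an AHL, then use a reporter to find wells where the signal has disappeared. Your library is about 84 plates of 96, manageable in a month or so without pooling.

First identify your reporters. Chromobacterium CV026 turns purple with C6-HSL and is the easiest start, while Agrobacterium NTL4(pZLR4) suits 3-oxo and longer chains. Run a dose response and choose an AHL concentration giving about 80% of maximum signal. Pilot one plate with empty-vector cells, cell-free medium and, ideally, a borrowed strain expressing the lactonase AiiA.

Pin the library into working copies and return the masters to the freezer promptly. Grow clones overnight in 150 µL LB with the vector's antibiotic, usually 12.5 µg/mL chloramphenicol, adding copy-number inducer if your system supports it. Add AHL, typically 10 to 20 µM, and incubate overnight at 30°C. Buffer with 50 mM MOPS at pH 6.5 to 6.8, because spent LB turns alkaline and opens the lactone. Spin, transfer 10 µL into 190 µL of diluted reporter culture, and read the next day. Check in the pilot that this dilution leaves enough signal and that antibiotic carryover is tolerated.

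Pick wells below half the plate's median signal with normal reporter growth, streak them out and retest three colonies each. Then isolate each fosmid and transform fresh host. A believable hit travels with the DNA, loses activity on boiling and shows AHL loss by LC-MS. Acidifying to pH 2 overnight recloses a lactonase product, whereas acylase cleavage is irreversible. Sequence the survivors and subclone candidate genes.

Expect a few hits at most. Zero is plausible because many environmental genes express poorly in E. coli, so in that case try 25°C, longer incubation and a longer-chain AHL.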